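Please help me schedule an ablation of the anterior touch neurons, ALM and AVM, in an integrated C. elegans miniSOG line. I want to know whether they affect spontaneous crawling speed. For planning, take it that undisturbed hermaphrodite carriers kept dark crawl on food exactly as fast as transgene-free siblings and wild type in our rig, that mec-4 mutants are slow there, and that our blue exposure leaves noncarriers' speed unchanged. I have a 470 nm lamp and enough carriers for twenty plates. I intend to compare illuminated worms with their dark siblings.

Use the dark siblings as your control, just as you intend. That design fails when the carriers are impaired before illumination, and worms expressing miniSOG in touch neurons can crawl poorly in the dark. The evidence is limited to one strain and differs across labs, which is why each line gets compared with noncarriers and wild type. Your starting conditions already answer that question. Your dark carriers move normally against both, so neither the construct, its marker, stray light nor the background is slowing them. Light alone has no effect either.

Here is the schedule.

1. Raise synchronized carrier hermaphrodites to young adulthood at 20 °C on OP50-seeded NGM, with your usual dark handling.
2. Distribute them over the twenty plates, and randomly assign ten plates to illumination and ten to darkness. Spread both treatments evenly across your recording days.
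3. Expose the first set at 470 nm and 1.7 mW/mm² for 4 minutes. Handle the second set in the same way with the lamp off.
4. Keep all the plates dark for about 18 hours.
5. Let each plate settle for 30 minutes in an isolated chamber. Record the worms on food under red light for 15 minutes at 20 Hz, alternating between treatments.
6. After filming, score the loss of the targeted cells as you would in any ablation.
7. Calculate a mean speed for each plate, then estimate the difference between treatments and its confidence interval. Worms sharing a plate are not independent replicates.

The resulting difference measures what losing these cells does to a normally moving animal, so you can take it at face value. Report a clear slowdown as a contribution of ALM and AVM to crawling speed, and a tight interval around zero as showing that they are dispensable for it on food.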